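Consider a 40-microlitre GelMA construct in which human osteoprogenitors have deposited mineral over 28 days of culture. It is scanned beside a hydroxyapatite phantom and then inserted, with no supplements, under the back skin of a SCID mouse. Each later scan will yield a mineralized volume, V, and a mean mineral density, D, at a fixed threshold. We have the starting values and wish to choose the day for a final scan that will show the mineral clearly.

Mineral content is M = V × D, and it changes as M(t) = M(0) + deposition − resorption. Waiting helps only while deposition exceeds resorption. Implantation removes the osteogenic medium, and subcutaneous tissue supplies little bone-inducing signal, so the balance can turn negative whatever M(0) was. In practice, mineral is detectable during weeks 1–3 and may vanish from about week 5. Therefore, finish by week 3, or add BMP-2 at implantation to sustain deposition. Since those dates are weakly supported, follow M(t)/M(0) weekly through week 5 in a pilot and choose an endpoint before it falls substantially.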